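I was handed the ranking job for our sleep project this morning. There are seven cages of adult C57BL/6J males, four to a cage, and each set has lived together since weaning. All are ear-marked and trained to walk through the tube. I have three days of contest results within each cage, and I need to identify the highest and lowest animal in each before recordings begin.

These wins and losses come from two mice bringing whatever relationship they have into a space where one must give way. So what relationship do mine bring?

I would worry if they were singly housed strangers whose only contact was the tube. Such males often keep trading ranks across a week, probably because the contests give them too little territorial experience. For them I would first arrange a round robin of home-cage intrusions, and expect the relatively more defensive animals to end up lower.

But mine have shared cages since weaning, and every contest is between cagemates. They have had weeks of ordinary life in which to sort themselves out. The cause of that trouble is absent, and separating them to stage encounters would only disturb what I want to measure. I'll use the usual tube test.

First, I'll leave the cage groups as they are and keep the three days of results.

Second, I'll continue daily testing to at least seven days. Each cage gets all six pairings twice a day, with the order reversed on the second pass. The mouse that backs out loses, and wins give the ranks for that round robin.

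Third, I'll do the routine checks, since any set of wins can be sorted. I'll plot Elo ratings and score agreement between successive round robins, with one meaning that no rank moved and zero meaning that all did. I'll also track each pair's run of repeated outcomes, capped at four and cleared by a reversal. Both measures should beat a coin-flip simulation. Labs have had mixed results on when tube ranks stabilize, so I want to see it in these cages.

Finally, I'll release a cage for recording once its order has held for four round robins. I expect the top mouse to be clearest, and I'll look more carefully at last place. Testing resumes tomorrow morning.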